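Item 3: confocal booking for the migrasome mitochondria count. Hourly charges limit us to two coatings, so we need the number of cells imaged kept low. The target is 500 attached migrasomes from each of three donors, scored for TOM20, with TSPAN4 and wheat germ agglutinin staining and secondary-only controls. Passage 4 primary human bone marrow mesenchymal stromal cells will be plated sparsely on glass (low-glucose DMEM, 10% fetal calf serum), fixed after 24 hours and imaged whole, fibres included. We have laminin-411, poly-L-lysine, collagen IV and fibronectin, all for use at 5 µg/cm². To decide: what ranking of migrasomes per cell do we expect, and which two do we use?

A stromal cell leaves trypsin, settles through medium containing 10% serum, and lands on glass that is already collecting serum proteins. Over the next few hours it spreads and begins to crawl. How many migrasomes will be attached to it the next day? Following the cell in my head will not tell me which surface wins, and the answer is available only from experimental work measuring the yields.

What such work shows is that a stromal cell need not keep travelling. It can stay in place, draw back its edges and be left surrounded by fibres bearing migrasomes. On poly-L-lysine, the count per cell at 24 hours can exceed that on fibronectin, collagen IV or laminin-411. Stronger fibre attachment is a possible cause, though it has not been established. Support for this ranking is narrow, so I hold it provisionally.

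I expect poly-L-lysine to lead and would leave the other three unranked. Book the confocal for poly-L-lysine and fibronectin, both at 5 µg/cm², with fibronectin serving as the familiar comparison. As a check, tally migrasomes all the way around some 50 cells per coating from the first donor before dividing up the remaining hours.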